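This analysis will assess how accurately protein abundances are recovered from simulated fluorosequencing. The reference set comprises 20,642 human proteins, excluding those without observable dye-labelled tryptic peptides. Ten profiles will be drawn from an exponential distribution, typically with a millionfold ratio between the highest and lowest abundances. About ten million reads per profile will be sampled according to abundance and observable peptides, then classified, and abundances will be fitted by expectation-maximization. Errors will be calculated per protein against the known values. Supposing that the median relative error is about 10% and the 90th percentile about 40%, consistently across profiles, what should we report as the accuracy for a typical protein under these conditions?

If the reported accuracy proved misleading despite agreement across all ten profiles, the cause would have to be something they share. One candidate is sampling: a millionfold range suggests that many rare proteins might receive no reads, and repeating the simulation would simply repeat that failure.

The numbers do not support this. Ten million reads over 20,642 proteins gives about 480 reads per protein. An exponential distribution has a median near 0.69 times its mean, so the median protein receives roughly 330 reads, and one at the tenth percentile roughly 50. The millionfold ratio arises because the single smallest draw lies very close to zero. Only about 2% of proteins would expect fewer than ten reads, and about 0.2% would receive none. Differences in observable peptide number might raise these fractions severalfold, but unsampled proteins would need to approach a tenth of the set to dominate the 90th percentile, and half to dominate the median. Their errors are also already counted in the comparison with known values.

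A second shared weakness is that simulation and classification may use the same error model, so neither would reveal a mismatch with real chemistry. Real proteomes also have far more low-abundance proteins than an exponential distribution gives. These points could matter greatly for experimental samples, but they do not alter a claim confined to the stated conditions.

The appropriate report is that a typical protein's abundance is recovered with about 10% relative error, taken as the median, and that about 90% of proteins fall within 40% of their true values. This applies to proteins with observable labelled peptides, exponentially distributed abundances and about ten million simulated reads. It should not be presented as 10% accuracy throughout a millionfold range, since the very rarest proteins will be estimated poorly.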